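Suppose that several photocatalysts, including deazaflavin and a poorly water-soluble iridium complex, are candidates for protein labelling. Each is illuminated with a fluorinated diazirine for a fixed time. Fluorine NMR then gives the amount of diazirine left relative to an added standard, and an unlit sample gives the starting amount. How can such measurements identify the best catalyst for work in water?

Assay deazaflavin in aqueous buffer, admitting only the DMSO from its stock and the probe's, about 2% altogether. The reason follows from what conversion measures.

Let R be the diazirine-to-standard integral ratio and R₀ its dark value. Percentage conversion is 100 × (1 − R/R₀). In a simple model, diazirine disappears at a fractional rate kC, where k describes activity and C is the concentration of intact catalyst. Integrating gives R/R₀ = exp(−k∫C dt). The readout thus depends on survival as well as activity.

Under illumination, deazaflavin converts DMSO to dimethyl sulfone and decays faster as a result. Adopting 50% DMSO throughout to accommodate iridium shrinks deazaflavin's integral, which is easily misread as a small k.

Buffer can in turn handicap a poorly soluble competitor, so run that complex in 1:1 DMSO/water, or substitute a water-soluble analogue in buffer. Sample early, since complete conversion conceals differences. The penalty rests on limited evidence, with no known DMSO threshold. Ideally, test each catalyst in both media and favour the medium resembling your application.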